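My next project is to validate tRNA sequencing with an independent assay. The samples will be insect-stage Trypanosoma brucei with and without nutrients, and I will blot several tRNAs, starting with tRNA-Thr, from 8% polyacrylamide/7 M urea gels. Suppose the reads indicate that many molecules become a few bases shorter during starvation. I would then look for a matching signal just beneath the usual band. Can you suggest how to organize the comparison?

Looking only beneath the usual band could make you reject a correct sequencing result. Starvation trims almost all tRNAs in these cells, but on your gel, tRNA-Thr stripped of CCA sits above the intact form, despite being three nucleotides shorter. If tail loss itself causes the lag, as seems likely, some of your other tRNAs may lag too, so each needs its own assignment.

Bulk reads cannot tell you which band holds which molecules. For that, deacylate fed and starved RNA in mild alkali and run each with and without ligation to an adapter, using a splint specific for that tRNA's complete CCA end. A body probe will show which band shifts and therefore has the tail. Where the outcome is murky, check ligation efficiency and sequence the cut-out bands. Confirm also that the extra band survives the alkali and binds neither leader nor trailer probes.

Then compute trimmed/(trimmed + intact), without tRNA halves, and compare it with the share of reads lacking CCA. Start from upper-is-tailless for tRNA-Thr, and leave the other doublets unnamed until you have tested them.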